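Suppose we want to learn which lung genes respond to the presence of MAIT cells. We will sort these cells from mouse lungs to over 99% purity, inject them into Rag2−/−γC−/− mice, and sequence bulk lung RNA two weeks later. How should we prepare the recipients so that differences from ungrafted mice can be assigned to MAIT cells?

Give recipients anti-CD4 plus anti-CD8, 0.1 mg each intraperitoneally, on day 2 and again on day 5 or 6. The need follows from growth: conventional T cells starting below 1% approach a tenth of the graft within two weeks, and bulk RNA mixes their effects with those of MAIT cells. Treatment makes them undetectable, yet eventual MAIT frequency changes little, and CD4+, CD8+ and double-negative MAIT cells remain. Check purity and absolute subset counts by cytometry against untreated recipients. Then compare treated, grafted lungs with antibody-only lungs, without assuming a double-negative graft.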